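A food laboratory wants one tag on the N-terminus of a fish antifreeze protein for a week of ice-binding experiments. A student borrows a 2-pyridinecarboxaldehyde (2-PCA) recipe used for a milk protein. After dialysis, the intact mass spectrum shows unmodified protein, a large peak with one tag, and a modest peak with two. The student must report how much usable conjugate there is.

**1. Why could counting the whole one-tag peak overstate the yield?**

Persistent double tagging indicates a second site, so some single tags may sit there.

**2. Would removing lysines settle it?**

No. 2-PCAs can form lasting adducts elsewhere, at an unknown frequency. Locate the tag by digestion and tandem mass spectrometry.

**3. How should the reagent be chosen?**

Selectivity and stability vary with both partners, so test several 2-PCAs and other chemistries on the fish protein itself. Keep whichever leaves the most single N-terminal tag after a week's dialysis at working temperature.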